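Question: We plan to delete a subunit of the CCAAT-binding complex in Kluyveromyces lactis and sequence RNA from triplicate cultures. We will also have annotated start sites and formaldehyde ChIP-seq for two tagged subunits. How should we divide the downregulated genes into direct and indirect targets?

Best answer: Both of your binding maps come through one detection process. Whatever escapes that process escapes twice, so agreement feels stronger than it is. In some DNA repair mutants, two stained damage markers from the same signalling pathway fade together while the DNA remains broken.

Your common process is crosslinking followed by antibody capture, and its failures would make direct targets look indirect. For the equivalent baker's yeast complex, ChIP misses roughly a third of occupied sites, often near start sites. In your species, that is a suspicion to check.

Scan every responsive promoter for CCAAT, continuing about 100 bp past the start site. Call genes with a peak over a motif likely direct, and those with neither likely indirect. Keep any with a proximal motif but no peak as candidate direct targets, even when both maps are blank. Resolve those without crosslinking or antibodies, by mutating the motif or by UV footprinting, which detects how a bound protein alters DNA damage.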